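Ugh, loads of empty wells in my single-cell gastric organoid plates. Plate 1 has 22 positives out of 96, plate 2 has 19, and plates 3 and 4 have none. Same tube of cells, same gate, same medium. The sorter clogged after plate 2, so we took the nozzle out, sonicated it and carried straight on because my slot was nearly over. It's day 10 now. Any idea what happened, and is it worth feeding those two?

Almost certainly the sorter stopped delivering cells to the wells after the nozzle came out. Roughly 20% on plates 1 and 2 is good for single gastric cells, so your cells and medium are fine, and zero out of 192 isn't chance.

There are three plausible explanations, likeliest first.

- The drop delay was wrong. Reseating a nozzle shifts the breakoff, so the machine can report successful sorts while depositing empty drops. Rerunning the delay calibration fixes this.
- The side stream moved or was spraying, so drops missed the medium. This needs a clean, dry nozzle and deflection plates, followed by realignment.
- The cells deteriorated during the wait. That usually gives a decline rather than two blank plates, but keep them on ice with 10 µM Y-27632.

I wouldn't keep feeding plates 3 and 4. Scan them once, including the well edges and the full gel depth, and bin them if there's nothing, since organoids should be visible by day 10. Record them as a technical failure and report 41 of 192, or 21%. Ask the facility whether the log shows a changed breakoff, or whether the next user had to recalibrate.

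After any future clog, allow 10 to 15 minutes to stabilise the stream, redo the drop delay and test the aim on a lidded plate, checking both A1 and H12. Then sort 20 beads or cells onto a slide and count them. A misplaced drop means bad alignment, while a well-placed drop with few or no cells means bad delay. Filtering through 35 to 40 µm mesh just before loading, adding DNase and using a nozzle of at least 100 µm will make clogs rarer. It also helps to put 100 cells in one well per plate, so you can confirm delivery that day.

If time runs out again, hand-plate the remainder at about 0.5 cells per well, using bulk-sorted cells if you need the gate. For now, your 41 positives may be all the clones you need.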